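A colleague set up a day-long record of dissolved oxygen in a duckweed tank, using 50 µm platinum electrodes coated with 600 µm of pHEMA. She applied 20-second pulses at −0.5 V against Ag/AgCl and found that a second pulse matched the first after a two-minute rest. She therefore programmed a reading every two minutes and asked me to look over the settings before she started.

Cut the total pulse count by reading hourly. Matching consecutive pulses shows that oxygen has returned, but misses a cumulative effect: under thick pHEMA, each pulse can enlarge the current by about 0.1%. Her 720 pulses could add roughly two thirds, which she might credit to photosynthesis. Hourly readings would add a few percent. The allowable count is the tolerable percentage drift divided by 0.1, so 5% permits 50 pulses. That rate is approximate, and she should check it over a day in air-saturated, protein-free buffer at constant temperature.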